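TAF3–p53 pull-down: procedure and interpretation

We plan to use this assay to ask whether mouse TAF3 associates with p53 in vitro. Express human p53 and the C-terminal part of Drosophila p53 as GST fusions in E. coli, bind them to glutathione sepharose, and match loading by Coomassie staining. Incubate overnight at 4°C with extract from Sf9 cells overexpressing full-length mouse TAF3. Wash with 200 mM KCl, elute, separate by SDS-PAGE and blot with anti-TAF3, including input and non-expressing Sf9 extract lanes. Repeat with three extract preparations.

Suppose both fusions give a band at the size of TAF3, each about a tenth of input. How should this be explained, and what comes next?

Let's follow a TAF3 molecule through the night. It is a large protein with long disordered stretches, overexpressed and probably short of its usual TFIID partners. For many hours it sits in cold extract, repeatedly meeting sepharose, densely packed GST and p53. It may bind p53, but it may also stick to the support or slowly aggregate and settle with the beads. A 200 mM KCl wash removes weak electrostatic contacts while leaving hydrophobic sticking and aggregates largely intact.

Could that deliver a tenth of input? That would be high background for a well-behaved protein, but it is credible for this one after an overnight incubation. Both baits share GST and beads, so similar recovery fits either a conserved interaction or a shared background. Our controls cannot separate these. The non-expressing extract identifies the band as TAF3, matched loading equalises the baits, and three extracts would reproduce sticking as faithfully as binding. Nowhere does TAF3 meet beads without p53.

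Our molecule also meets nucleic acid from the extract or the bacterial bait preparation. Human p53 binds nucleic acids readily, and a basic C-terminal fragment may too, so TAF3 could be tethered indirectly. That is plausible enough to test, although it matters only once we know that capture depends on p53.

For now, we can say that TAF3 is recovered with both bead preparations, but we cannot yet attribute that to p53. Next we run GST alone, at equal or greater molar loading, and bare beads beside both fusions, using the same freshly clarified extract. We also include a nuclease-treated set and a one to two hour incubation. If the controls retain comparable TAF3, the signal is background. If they are nearly blank and binding survives nuclease, we can report association in vitro with both p53 proteins, then use purified TAF3 to ask whether it is direct.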